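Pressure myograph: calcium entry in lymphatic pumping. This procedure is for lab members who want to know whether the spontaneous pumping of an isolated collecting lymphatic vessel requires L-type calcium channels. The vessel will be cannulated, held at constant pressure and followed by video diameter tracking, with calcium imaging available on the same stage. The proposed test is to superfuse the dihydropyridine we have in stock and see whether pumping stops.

Use four treatment groups for this question. Two accepted L-type blockers can return opposite verdicts: in isolated mouse renal pelvis, isradipine at 1 µM eliminates detectable Ca²⁺ waves, while the same concentration of nicardipine leaves their rate and spread mostly unchanged. Whether lymphatics share this behaviour has to be checked on the rig.

1. Allocate separate vessels to isradipine, nicardipine, TTA-A2 and vehicle. Having both dihydropyridines matters most, since either alone would hide a disagreement. TTA-A2 probes a T-type contribution, and vehicle reveals solvent effects and rundown.

2. Record a baseline from every vessel and express later measurements against it. Vessels differ in their resting rhythm.

3. Raise each drug tenfold at a time from 1 nM to 10 µM, with matched additions in the vehicle group. Allow ten minutes at each step, then record diameter for five. The series shows whether suppression comes at low concentrations or only at the top of the range.

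4. In fresh vessels, image calcium for ten minutes before treatment and twenty minutes at 1 µM, using the same four groups. Score wave frequency and distance travelled separately from amplitude, as a dimmer wave can still keep its rhythm.

5. Keep tracking the wall when the waves disappear. Renal pelvis can go on contracting irregularly at an isradipine concentration that removes visible waves, so a quiet image does not establish that a vessel is still.

6. Read the TTA-A2 group on its own terms. Slower or shorter waves support a T-type contribution, but do not identify the target of either dihydropyridine.

7. Word the conclusion from both dihydropyridine curves. If each suppresses pumping at submicromolar concentrations, enter the result as support for L-type dependence. If they diverge, enter the drug names and concentrations, for example "isradipine-sensitive, nicardipine-resistant pumping at 1 µM", and name no channel.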